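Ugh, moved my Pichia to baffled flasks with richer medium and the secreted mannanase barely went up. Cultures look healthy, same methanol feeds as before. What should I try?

Try more methanol first. With better aeration and more cells, the same feed probably runs out sooner. For a Mut+ strain, compare your current feed with 0.5% and 1% twice daily, measuring activity and OD each day. A MutS strain needs less.

If activity peaks and falls, or a gel shows smaller fragments, suspect proteolysis or pH drift. Check the final pH, buffer at 6 with 100 mM potassium phosphate, and add 1% casamino acids. Also spin cells out of the growth medium before induction, since leftover glycerol or glucose represses AOX1.

If extra methanol does nothing, assay a lysed pellet. Enzyme stuck inside suggests a secretion limit, so induce at 20 to 25 °C, then fall back on screening more clones or another signal peptide.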